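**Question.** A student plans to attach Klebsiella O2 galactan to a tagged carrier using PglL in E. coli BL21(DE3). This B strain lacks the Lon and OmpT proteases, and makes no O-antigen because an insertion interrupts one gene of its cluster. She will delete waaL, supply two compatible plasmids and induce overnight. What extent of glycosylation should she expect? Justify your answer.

**Model answer.** The plan takes the absence of a product to mean the absence of its machinery. Domesticated stocks carry alterations and remnants that can act on an experiment unnoticed. In flies, the expression tool 109-30-Gal4 is also a mutant of sickie, the gene it sits in, so an expected class of offspring essentially vanishes in crosses with a lethal sickie allele.

Here the overlooked inheritance is the rest of the O-antigen cluster. If it interferes, conversion will be low and a sound carrier might be discarded.

No percentage can be predicted. In K-12 lacking waaL, residual O-antigen genes can hold O2 conversion by PglL near 10%, against roughly 90% without the wbbH–wbbL block, though other systems tolerate them. The mechanism is unresolved and B strains have a different cluster, so interference here is only a suspicion.

She should first measure the ladder as a fraction of total carrier on an unsaturated blot, with a control lacking PglL. If it is low, she should identify her strain's remaining O-antigen genes and try deleting them, sparing wecA and precursor supply. She should then compare conversion and conjugate sugar per litre in identically induced hosts.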